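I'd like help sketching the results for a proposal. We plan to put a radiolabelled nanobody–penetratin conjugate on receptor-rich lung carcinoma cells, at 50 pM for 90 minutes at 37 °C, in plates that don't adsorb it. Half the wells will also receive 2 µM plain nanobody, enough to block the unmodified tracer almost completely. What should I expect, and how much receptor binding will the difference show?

Losing a sticky peptide to plastic is the usual fear, but your plates take care of that.

I'd look harder at equating a blocker's effect with its target's contribution. Whenever a second process feeds the signal and is also inhibited, the target is overcredited. The Notch inhibitor DAPT, for instance, can also dampen calcium entry through an unknown mechanism, making calcium-driven responses look Notch-dependent.

Your second process is receptor-independent binding. Expect partial blocking, perhaps around half, with some of that drop possibly unrelated to the receptor.

On limited evidence, plain nanobody can reduce a penetratin conjugate's binding even to nominally receptor-negative cells, probably because the nanobody contributes to nonspecific attachment. Clean blocking of the unmodified tracer doesn't exclude this. Incomplete competition errs the other way, so your difference is neither a floor nor a ceiling.

Put a receptor-negative line in the proposal, ideally a knockout of yours, with and without the 2 µM blocker under the same conditions. If its binding doesn't move, ordinary subtraction will do. Otherwise, subtract its drop from the drop on your receptor-rich cells, and present the result as a reasoned but unvalidated estimate.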